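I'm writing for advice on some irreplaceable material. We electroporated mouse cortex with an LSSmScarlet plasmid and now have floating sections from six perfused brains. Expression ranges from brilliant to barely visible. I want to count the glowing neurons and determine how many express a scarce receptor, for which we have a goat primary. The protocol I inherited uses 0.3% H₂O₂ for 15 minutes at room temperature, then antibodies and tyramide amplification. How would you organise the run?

The most important change is to remove the opening peroxide bath. That exposure can wipe out LSSmScarlet fluorescence. Even partial loss would hide your barely visible neurons and skew the count towards strong expressers. The sturdier LSSmScarlet2 and LSSmScarlet3 are also susceptible, so they would not solve this in future animals.

Start by setting aside a few pilot sections and imaging fields you can find again. Save the acquisition settings, and reserve one section to sit in buffer throughout.

Next, see whether the receptor is detectable without amplification. Rinse in PBS three times, 5 minutes each, and incubate for one hour in 5% normal donkey serum containing 0.3% Triton X-100. Add the goat primary, wash, and follow with a far-red donkey anti-goat conjugate. If this gives adequate signal, use it.

If you do need tyramide, try it on unblocked sections, meaning serum-blocked but never bathed in peroxide. Develop one with the HRP conjugate left out to reveal endogenous activity. Since your brains were perfused, blood may contribute little. Keep development short, because the reaction buffer itself holds about 0.0015–0.003% peroxide, and it is unknown how well the reporter tolerates that.

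Should endogenous activity prove unacceptable, restore the peroxide block but give up on reading native fluorescence afterwards. Either stain LSSmScarlet with a validated antibody raised in something other than goat, checking that it still binds after treatment, or record the red neurons first and align those images with the receptor images.

Finally, return to your pilot fields at the saved settings. Divide each cell's background-subtracted intensity after staining by its starting value, and compare with the buffer section. Make sure the faintest neurons can still be counted. Evidence here is sparse and no safe dose is known, so let this pilot decide when to commit the six brains.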